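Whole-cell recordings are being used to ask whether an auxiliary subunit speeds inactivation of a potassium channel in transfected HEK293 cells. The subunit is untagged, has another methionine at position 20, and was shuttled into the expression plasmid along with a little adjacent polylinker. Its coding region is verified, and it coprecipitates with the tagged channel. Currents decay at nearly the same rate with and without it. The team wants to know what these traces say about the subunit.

Currents reflect the chains actually translated. Ribosomes scan through upstream bases first, so leftover polylinker may shift initiation to methionine 20. If assembly needs only later residues, coprecipitation survives while N-terminal regulation disappears. An inert subunit and a shortened one therefore predict identical traces. To separate them, remove the remnant, preserve residue two, and build a control starting at residue 20. Record from both and from channel alone. On a high-resolution gel, intact subunit should run 19 × 0.11, or about 2.1 kDa, above the control. The mechanism remains unproven, so check ambiguous bands by mass spectrometry.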